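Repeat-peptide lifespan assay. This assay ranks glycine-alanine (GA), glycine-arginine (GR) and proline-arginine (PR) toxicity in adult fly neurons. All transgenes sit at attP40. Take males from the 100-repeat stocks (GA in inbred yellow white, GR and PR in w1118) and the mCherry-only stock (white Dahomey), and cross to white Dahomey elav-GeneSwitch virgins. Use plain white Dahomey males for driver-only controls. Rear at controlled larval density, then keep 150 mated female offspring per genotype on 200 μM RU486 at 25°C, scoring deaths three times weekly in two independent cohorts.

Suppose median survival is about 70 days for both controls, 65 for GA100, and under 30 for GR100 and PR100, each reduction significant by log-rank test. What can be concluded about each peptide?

The shared landing site, mothers and food remove several differences between these groups, but the fathers contribute more than a transgene. Both controls are pure white Dahomey, whereas the GA flies are yellow white/Dahomey hybrids and the GR and PR flies are w1118/Dahomey hybrids. Half the genome therefore changes along with the peptide. Agreement between the two controls says nothing about this, and a second cohort reproduces the same confound.

Background can readily shift fly median lifespan by roughly 10%, sometimes more. The GA deficit is five days, or about 7%, well within that range. Its direction is no safeguard: the paternal background could cause the deficit, or hybrid vigour could have raised the baseline and concealed a larger toxic effect. The log-rank test shows that the genotypes differ without identifying why. By contrast, GR and PR lose more than 40 days, far beyond what an ordinary w1118 outcross would plausibly cause.

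GeneSwitch can also leak, so some damage might begin during development. Basal expression is normally well below induced expression, however, and is unlikely to account for most of such a large loss.

GR100 and PR100 can therefore be judged strongly toxic, and much more so than GA100 as expressed from these constructs, although the figures given do not rank GR against PR. GA100 cannot be called either mildly toxic or harmless from this comparison. Settling that requires RU486-fed and vehicle-fed siblings from the GA cross, with a matching cross lacking the transgene on both foods to measure the drug's own effect. Preferably, all stocks should first be backcrossed into white Dahomey for about six generations.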